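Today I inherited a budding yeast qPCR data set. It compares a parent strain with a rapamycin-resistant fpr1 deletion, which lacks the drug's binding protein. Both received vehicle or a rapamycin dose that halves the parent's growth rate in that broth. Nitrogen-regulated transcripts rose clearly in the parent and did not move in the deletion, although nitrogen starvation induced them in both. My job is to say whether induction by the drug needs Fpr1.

I would worry about a second route into the pathway if the cells had received many times the growth-inhibiting concentration, since even a resistant mutant can sometimes signal under that much drug. This dose only halves growth, and it still activates the parent clearly, so that concern does not apply. Starvation shows that the deletion can induce these genes. I will calculate the usual fold changes against each strain's vehicle, check the baselines against untreated parent, and report that induction requires Fpr1 at the dose tested.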